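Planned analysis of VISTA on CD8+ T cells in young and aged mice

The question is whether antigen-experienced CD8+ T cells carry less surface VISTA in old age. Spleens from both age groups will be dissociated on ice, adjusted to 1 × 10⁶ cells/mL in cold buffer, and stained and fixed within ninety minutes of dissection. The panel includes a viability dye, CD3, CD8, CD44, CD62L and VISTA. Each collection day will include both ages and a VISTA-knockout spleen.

Low VISTA staining can be a handling artifact when activated mouse CD8+ cells are cultured below roughly 3 × 10⁶/mL, where they lose the surface protein over hours to a day. These splenocytes are never cultured. They go from the animal to fixative quickly and are prepared cold, so the stated concentration is only a staining condition. Standard preparation and analysis are appropriate, and no density pilot is needed.

1. Stain equal cell numbers with the same antibody lot and concentration. Alternate young and aged samples during processing, and keep cytometer settings consistent across days.
2. Compensate with single-stained controls. With age labels hidden, gate on single, live, CD3+ CD8+ lymphocytes. Apply exclusion rules for viability and event count that were fixed before collection.
3. Separate naive, central memory and effector or effector memory phenotypes by CD44 and CD62L. Older mice have proportionally fewer naive cells, so a comparison of all CD8+ cells would mix changes in composition with changes in expression.
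4. Set the VISTA-positive boundary for each subset using that day's knockout sample. Check a fluorescence-minus-one control from each age group for differences in autofluorescence.
5. Record median VISTA fluorescence in CD44-high cells as the primary outcome, with one value per mouse. Treat the percentage positive and the individual subsets as secondary outcomes.
6. Fit a linear model with age group and collection day as predictors. Inspect the residuals, report the age difference with its 95% confidence interval, and apply the Holm correction to secondary tests.
7. Plot every mouse, and show representative histograms beside their controls.

If staining is lower in aged animals, we will interpret it as lower surface VISTA on their splenic cells at collection. If the groups look alike, the confidence interval will show how large a difference remains plausible.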